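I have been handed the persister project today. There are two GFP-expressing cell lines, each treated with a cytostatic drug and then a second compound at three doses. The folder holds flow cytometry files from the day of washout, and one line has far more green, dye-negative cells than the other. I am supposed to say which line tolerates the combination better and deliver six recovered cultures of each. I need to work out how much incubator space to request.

The easy course would be to call the greener line tolerant, start six flasks and wait. That assumes its cells only need time, and nothing in the folder shows this. Excluding dye takes an intact membrane, and glowing takes leftover protein. Neither requires a cell that can divide. The other line might come back reliably from a few cells that the cytometer barely detects, so I could have the winner wrong.

What I need most is a pilot that follows cultures through to regrowth. I will set up independent flasks for both lines at all three doses, plus controls with the cytostatic drug alone. I will use the exact timing planned for the main run. If we later give both drugs together, that needs its own pilot.

At washout I will write down viable cells per millilitre, since percentages of each line's control would hide a difference between the controls. Then I will look every week for multiplying cells, with day 21 as my deadline. For each condition, p is the number of flasks regrown over the number treated. I will attach a binomial interval, which will be wide with so few flasks.

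Next comes the space request. I need n such that P[Binomial(n, p) ≥ 6] is at least 0.90. If p is 0.9, eight flasks will do. If it is 0.25, I am tempted to say 24, but that would fail nearly half the time, and I really need 35. At 0.20 I need 45, so I should budget for a pessimistic value.

Before trusting any of this, I will check that the controls came back and passage every positive flask. The negatives will stay for several extra weeks and go into the record as "no regrowth by day X". My answer about tolerance will come from the recovery fractions.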